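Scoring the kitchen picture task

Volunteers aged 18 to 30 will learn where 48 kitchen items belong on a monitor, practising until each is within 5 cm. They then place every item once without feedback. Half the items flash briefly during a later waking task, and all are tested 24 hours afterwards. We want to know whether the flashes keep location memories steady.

1. Remove wild baseline guesses, since they provide no meaningful reference.
2. Balance flashed and unflashed items on baseline error, so both start level.
3. Fix the primary score in advance as the distance from each item's baseline placement to its final placement. Roughly three final answers in four sit closer to that earlier answer than to the target. Subtracting baseline error from final error misses movement around the target.
4. Compare conditions on that score, and also report distance from the target, because steady answers can be wrong.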